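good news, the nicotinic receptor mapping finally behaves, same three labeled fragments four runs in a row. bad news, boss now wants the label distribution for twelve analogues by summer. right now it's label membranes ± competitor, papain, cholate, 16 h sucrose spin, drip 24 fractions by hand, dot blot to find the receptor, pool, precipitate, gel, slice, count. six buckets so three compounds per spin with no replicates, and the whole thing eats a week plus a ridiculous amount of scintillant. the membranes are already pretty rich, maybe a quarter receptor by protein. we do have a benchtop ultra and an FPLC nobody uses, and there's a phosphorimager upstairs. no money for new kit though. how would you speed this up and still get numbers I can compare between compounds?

I'd drop the gradient. At a quarter receptor by protein, with three known fragments and a competitor control, the gel should provide enough separation. Label, digest, stop the papain with about 10 µM E-64 or 10 mM iodoacetamide, and pellet in the benchtop ultra at 100,000 g for 20 minutes. Rinse, dissolve in sample buffer without boiling, and load. Stop the papain thoroughly, because it keeps cutting in SDS.

First, split one batch of your established probe, with and without competitor, between the old and short methods. Run the whole stopped digest and the supernatant too and, this once, every gradient fraction and the pellet. A nicked receptor may shed labeled pieces in detergent yet sediment normally. Yours may not, but four matching runs of the pooled peak can't tell you. If both methods match the whole digest in bands and proportions, switch. Extra competable bands could be another protein or receptor pieces the gradient was discarding, so identify those by sequencing or MS before starting the series. If the old pool misses receptor label, switch anyway and include those pieces. If the supernatant carries any, load whole digests instead of pelleting.

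To replace slicing, dry the gels and use the phosphorimager, with a dilution series to check linearity. Ordinary screens work for iodine-125 or carbon-14. Tritium needs an uncoated tritium screen and works best after blotting, so ask what they have upstairs. Otherwise, cut out the labeled receptor bands and count the rest of each lane in a few large pieces, which still saves most of the scintillant.

For comparable numbers, use one membrane batch and one papain lot, fix the digestion and irradiation conditions, and label at similar occupancy where you know the affinities. Subtract the competed lane, then report each fragment as a percentage of specific label in the whole lane, alongside total incorporation per pmol of receptor. Put your reference probe on every gel. Twelve analogues with and without competitor fit on three gels, so three independent repeats should take about three weeks plus exposures.

If background is too high, try stripping peripheral proteins at pH 11 before labeling. If you still need purification, use the FPLC in cholate, provided there's a Superose 6 or similar column around. Runs take about an hour, and the UV trace can replace the dot blots. A column would also separate shed pieces from the peak, so purify before digesting, load the whole digest and recheck the fragment pattern.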